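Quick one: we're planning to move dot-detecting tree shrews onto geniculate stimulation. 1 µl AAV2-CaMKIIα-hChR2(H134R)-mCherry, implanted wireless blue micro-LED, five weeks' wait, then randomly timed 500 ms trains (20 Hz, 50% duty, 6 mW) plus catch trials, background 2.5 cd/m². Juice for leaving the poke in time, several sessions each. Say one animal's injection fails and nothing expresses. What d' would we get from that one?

ChR2 is what turns the blue pulses into geniculate spikes, and d' measures how much more readily the animal leaves the poke on stimulation trials than in matched catch windows. With no opsin, it can only beat chance if the device provides some other cue.

Stray light is the obvious candidate, especially as these animals already report visual events. But blue light is strongly scattered and absorbed in brain, and the retina is roughly a centimetre or more from the geniculate, so intensity should fall by many orders of magnitude. What remains has to be seen by a cone-dominated retina adapted to a lit background. That is a much less favourable situation for detecting leakage than a dark-adapted mouse with a glowing fibre connector, and your emitter is buried. Heat is also a poor cue: 6 mW at half duty for 500 ms is 1.5 mJ of light, which, even allowing for the LED's waste heat, suggests brief local warming of roughly a degree or less.

So I'd expect d' near zero, with hits about as frequent as false alarms across the sessions. With around a hundred trials of each type, scatter of roughly ±0.3 to 0.4 would be unremarkable. The animal may still collect some juice by guessing, but random onsets stop it from timing its way to a real score. Once histology confirms the absence of mCherry, it makes a useful light-only control.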